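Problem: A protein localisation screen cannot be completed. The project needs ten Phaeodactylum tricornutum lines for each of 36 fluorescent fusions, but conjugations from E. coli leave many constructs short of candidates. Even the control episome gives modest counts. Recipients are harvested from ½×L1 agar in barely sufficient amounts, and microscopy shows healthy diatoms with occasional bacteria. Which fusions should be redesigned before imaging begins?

**Likely cause.** A weak control points to a shared step, so postpone redesign. Recipients raised on plain ½×L1 give about half the harvest of those raised with 5% LB, and about half the exconjugants even at equal cell numbers. Pooling more plain lawns corrects only the first shortfall. Occasional bacteria are not grounds for leaving LB out.

**Remedy.**

1. Sterilise 10 g agar in 450 mL water by autoclaving. Once it reaches 50°C, mix in 500 mL sterile L1 and 50 mL LB. Pour both growth and mating plates.
2. Raise recipients on these for four days at 18°C with light. Rule out bacterial overgrowth under the microscope and suspend at 5 × 10⁸ cells/mL.
3. Pellet 50 mL of each donor at an OD600 of 0.8–1.0 and take it up in 600 µL SOC.
4. Combine 200 µL of donor with 200 µL of diatoms, plate, and hold at 30°C in the dark for 90 minutes. Include the control episome, a no-donor mixture and a vector without the maintenance region. The last should give at least a hundredfold fewer colonies than the control episome.
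5. Return plates to growth conditions for two days, since one day yields only about a third as many colonies. Use separate matings if lines must be independent.
6. Select for 7–10 days on ½×L1 with 20 µg/mL phleomycin, if that suits the marker.
7. Passage candidates, confirm that no donors grow on LB at 37°C, and verify episomes by transforming extracted DNA into E. coli.

**Decision.** Consider redesigning only fusions that remain poor once the control performs well, checking first that their CEN6 and ARSH4 elements are adjacent.

**Limits.** The expected gains derive from a single lightly contaminated strain. Confirm them by mating the control with equal numbers of diatoms from each medium. If bacteria are plentiful, reduce them before comparing.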